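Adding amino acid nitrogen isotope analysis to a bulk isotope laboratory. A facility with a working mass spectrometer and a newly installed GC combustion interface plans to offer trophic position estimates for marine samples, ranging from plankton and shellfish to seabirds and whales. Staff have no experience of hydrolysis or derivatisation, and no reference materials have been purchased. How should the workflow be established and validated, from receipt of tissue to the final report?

Establish one method on standards and fish muscle first, allowing about six months. Send someone to an experienced laboratory to learn derivatisation, and order individual amino acids, norleucine and isotope references such as USGS40 and USGS41a now. Calibrate your amino acids by elemental analyser.

Log and freeze tissue on receipt, then freeze-dry, homogenise and defat fatty samples. Hydrolyse 2 to 10 mg in 6 M HCl under nitrogen at 110 °C for 20 hours, add norleucine, and clean plankton and mineralised material by cation exchange. I would make N-acetyl isopropyl esters, working dry in a fume hood. Pivaloyl esters are a good alternative if your training laboratory uses them, while fluorinated derivatives shorten reactor life.

Use a mid-polarity column, combustion near 1,000 °C, reduction and a liquid nitrogen CO2 trap. Inject duplicates, with a co-derivatised standard mix every five or six injections.

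Validate linearity, blanks and phenylalanine separation in each matrix, aiming for 0.5‰ repeatability and agreement within 1‰ with an outside laboratory. Prepare enough homogenised fish to include in every batch for years.

Calculate trophic position as 1 + (Glx − Phe − 3.4)/7.6 for plankton and shellfish in algal food webs. This underestimates birds and mammals, which need group-specific discrimination factors. For whale skin, where even these can fall short, also try proline, using 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies and it can misrank species, so check each against known diets first, and compare animals only within one population and tissue. Report individual amino acid values, quality controls, constants and propagated uncertainty.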